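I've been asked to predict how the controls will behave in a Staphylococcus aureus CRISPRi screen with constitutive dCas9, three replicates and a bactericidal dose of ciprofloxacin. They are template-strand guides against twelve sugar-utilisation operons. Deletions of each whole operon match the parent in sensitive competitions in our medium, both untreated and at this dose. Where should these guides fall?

Weak repressors are standing in for no repression, which makes me pause. A small leftover effect can matter, provided that something responds steeply to it. Ribosomal genes do: template-strand guides lower their expression enough to favour survival under bactericidal drugs. Those guides need separate scoring as partial loss-of-function alleles, especially as their strong counterparts drop out beforehand.

My targets, however, can be removed altogether without changing fitness in either arm. If losing all their expression does nothing, losing a little has nothing to act through.

I expect these controls to cluster with other neutral guides. I'll calculate log2(stressed/untreated) and use their mean and standard deviation as the null, as planned.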